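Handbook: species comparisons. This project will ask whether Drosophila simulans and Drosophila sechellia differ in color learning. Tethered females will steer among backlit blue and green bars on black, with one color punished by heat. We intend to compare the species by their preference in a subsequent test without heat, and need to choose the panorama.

1. Level every head, since pitch moves the bars on the eye.
2. In each species, interleave identical bars at 0° and +20°. Whether or not attention is responsible, eye-level colors on black can leave capable flies showing almost no memory. About +20° suits one wild-type strain, but these species could differ.
3. Judge by heat-off preference, because flies avoid heat even with low bars.
4. If both heights fail, search −20° to +30° in 10° steps with separate flies.
5. Confirm each species' best height in fresh females, then run both species at the confirmed height or heights.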